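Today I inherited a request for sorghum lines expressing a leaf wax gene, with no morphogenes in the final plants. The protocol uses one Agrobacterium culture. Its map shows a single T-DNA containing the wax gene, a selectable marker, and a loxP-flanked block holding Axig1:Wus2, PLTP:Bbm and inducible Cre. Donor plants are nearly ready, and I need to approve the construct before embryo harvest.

Is Axig1 strong enough? It becomes a concern when morphogenes arrive in a separate culture, because WUS must then stimulate neighbouring cells that received only the trait. That job needs a strong promoter such as PLTP. On this map, Wus2 and the wax gene share a T-DNA, so the cell I want to regenerate makes its own WUS. Axig1 suits that arrangement. I will approve the construct unchanged, infect and select as usual, induce Cre, and confirm by PCR that the morphogenes are gone and the wax gene remains.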